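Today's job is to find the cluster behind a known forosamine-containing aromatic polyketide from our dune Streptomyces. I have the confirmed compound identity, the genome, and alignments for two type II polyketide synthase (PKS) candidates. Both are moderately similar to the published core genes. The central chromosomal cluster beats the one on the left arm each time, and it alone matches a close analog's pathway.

I cannot dismiss the left arm yet. Conserved core genes reveal kinship, so the actual producer may trail throughout and show no analog match. I will locate SpnO, SpnN, SpnQ, SpnR and SpnS homologs using tblastn. If they gather there with a glycosyltransferase and a complete minimal PKS, I will propose that this cluster builds the entire molecule, with no backbone borrowed from the central one. Results from other labs are uneven, so I will check by knocking out its ketosynthase and seeing whether production stops, then returns upon complementation.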